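An evolutionary geneticist would naturally trust a signal of interbreeding that appears in several different trios of species. Yet with one sequence per species, support for weak gene flow can disappear when more species are included or the model changes. The reason is uncertain, but agreement among the trios offers no protection.

A molecular modeller may be equally reassured when repeated simulations fold a cyclic peptide identically. All of them can be stuck behind one energy barrier, which a hotter simulation might cross. Both researchers have tested stability while leaving a decisive part of the analysis unchanged.

Exercise.

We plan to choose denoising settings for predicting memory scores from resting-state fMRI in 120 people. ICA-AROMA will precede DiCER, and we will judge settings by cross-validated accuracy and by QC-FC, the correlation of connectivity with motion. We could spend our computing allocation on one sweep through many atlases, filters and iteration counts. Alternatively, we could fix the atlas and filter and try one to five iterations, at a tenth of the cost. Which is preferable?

Solution. Each candidate is judged by subdividing a single processed dataset. Subdivisions cannot disagree about something decided before they were made, so their consistency overstates how secure the result is.

The cross-validation folds resemble the agreeing trios and simulations. What they have in common is a set of randomly initialised ICA decompositions. The sweep could therefore select a setting whose lead vanishes on reprocessing. Here we need only vary the initialisation, whereas repeating the peptide protocol would leave its barrier intact.

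Choose the smaller design and spend the savings on repetition. Pooling participants does not cancel ICA-AROMA's randomness, and DiCER increases it. After five iterations, mean QC-FC can span more than 0.1 between runs. Prediction accuracy can also shift by a few hundredths in r, as much as separates pipelines. Use about ten seeds, taking each from the ICA through fresh tissue and DiCER regressors to prediction. Report the mean and range of both measures for every setting, and add runs until the standard error across seeds is small beside the gaps between settings.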